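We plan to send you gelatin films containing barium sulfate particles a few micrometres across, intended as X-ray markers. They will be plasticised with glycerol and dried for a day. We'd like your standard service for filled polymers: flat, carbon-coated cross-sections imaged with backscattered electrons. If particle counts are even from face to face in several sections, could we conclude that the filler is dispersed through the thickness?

You would be judging an ingredient's distribution from an electron image of a slowly dried film. That can mislead when contrast comes mainly from relief, because chemically different zones may then look alike. It is probably how wax layers at both faces of a protein film can escape notice in a metal-coated fracture, even while internal globules are obvious.

Such concealment requires the two materials to give similar signals. Backscattering rises with atomic number, however, and barium is far heavier than the main elements of gelatin. On a flat section the filler will be bright wherever it lies, and a settled layer would be a conspicuous stripe.

So yes, even counts would support dispersion through the thickness in the regions sampled. Send the films as planned, and we will record the full section and count particles by depth.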